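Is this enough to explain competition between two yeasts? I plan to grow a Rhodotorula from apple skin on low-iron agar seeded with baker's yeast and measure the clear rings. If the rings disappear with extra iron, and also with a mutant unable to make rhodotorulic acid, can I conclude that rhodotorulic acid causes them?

You need one more experiment. Apply purified rhodotorulic acid at the level your yeast produces, alone and beside the mutant, on identical seeded plates. Include solvent and iron-loaded controls. A matching ring from the compound alone, abolished by loading, supports iron withholding.

Your present tests overlap because iron represses siderophore production. In Pseudomonas putida W15Oct28, both implicate pyoverdine although it is insufficient by itself. Your yeast may differ, so check. Until the pure compound passes, conclude only that the rings require the biosynthetic gene and scarce iron.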